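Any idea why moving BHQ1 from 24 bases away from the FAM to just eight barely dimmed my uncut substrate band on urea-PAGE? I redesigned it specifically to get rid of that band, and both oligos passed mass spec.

Most likely the gel conditions are undoing much of the quenching. BHQ1 can lose most of its effect during denaturing PAGE, probably through chemical modification, though the mechanism isn't certain. Moving a damaged quencher closer gains you little, so even a closely spaced pair can give a bright band. Check for saturation too, which makes different bands look alike.

Run about 1 pmol of each oligo beside an equal amount fully digested, and scan with no saturated pixels. Read the same samples at 100 nM in reaction buffer. If digestion gives roughly tenfold or more signal in buffer but much less in the gel, the oligos are fine. If quenching is poor even in buffer, try fresh aliquots without DTT or TCEP, which can reduce BHQ1, and ask for HPLC traces, since mass spec can miss a bright minority lacking quencher.

I wouldn't redesign again. Provided the product resolves, the uncut band does no harm, and you can quantify product against a dilution series of digest on the same gel. If the bands crowd each other, load less and run a 20% gel further. For routine gel measurements, a FAM-only substrate is simpler because the band ratio gives fraction cleaved directly.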